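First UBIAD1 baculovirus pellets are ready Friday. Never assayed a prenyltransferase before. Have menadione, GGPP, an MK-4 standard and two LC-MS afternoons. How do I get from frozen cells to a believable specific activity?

Make microsomes, then use one afternoon to find linear conditions and the other for replicates. Process control-virus pellets alongside, or uninfected cells if that's all you have.

Dounce on ice in 50 mM Tris pH 7.5, 250 mM sucrose, 1 mM DTT and protease inhibitors. Clear at 1,000 g for 10 minutes, then pellet at 100,000 g for an hour. Resuspend, measure protein by Bradford and freeze aliquots. Cleared homogenate works if you lack an ultracentrifuge.

Start with 100 µL containing 100 mM Tris pH 8.5, 5 mM fresh DTT, 50 µM each of menadione and GGPP, and 25 µg protein at 37 °C. Leave out the customary magnesium at first, since microsomes carry some and adding more can suppress MK-4 formation from GGPP. The real acceptor is menadiol, so allow 10 minutes with DTT before starting with GGPP. Stop with ethanol containing internal standard (deuterated MK-4 or phylloquinone), extract with hexane, dry and redissolve in methanol, all in dim light. The product oxidises to MK-4 in air.

On afternoon one, run a matrix-matched curve, 10, 30 and 60 minute reactions at three protein levels, control membranes and no-GGPP blanks. Some preparations do better with magnesium or at lower pH, and GGPP concentration may matter, so also compare 0, 0.1, 1 and 10 mM added magnesium chloride at pH 7.0 and 8.5. Use positive APCI if available, monitoring m/z 445 to 187. If nothing appears, check expression by blot and try more reductant.

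On afternoon two, run triplicates in the best buffer within the linear range, ideally from separate infections. Subtract the control rate and report pmol MK-4/min/mg membrane protein, stating the pH and added magnesium.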